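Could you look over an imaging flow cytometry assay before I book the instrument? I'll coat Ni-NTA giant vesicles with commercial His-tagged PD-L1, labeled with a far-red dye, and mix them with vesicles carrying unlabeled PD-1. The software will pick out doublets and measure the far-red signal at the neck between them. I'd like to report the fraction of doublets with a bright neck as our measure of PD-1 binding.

PD-L1 alone sticks these vesicles together and concentrates between them, so your gate could count doublets containing no PD-1. First run PD-L1 vesicles by themselves at the assay loading, with a lipid dye. Divide neck intensity by the sum of both free-membrane intensities. A ratio above both the lipid dye's and that of CD58-only vesicles means self-binding. In that case, give the PD-1 vesicles their own color, gate on mixed doublets, and repeat with identically colored, receptor-free partners. Use the batch if enrichment with PD-1 is clearly higher.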